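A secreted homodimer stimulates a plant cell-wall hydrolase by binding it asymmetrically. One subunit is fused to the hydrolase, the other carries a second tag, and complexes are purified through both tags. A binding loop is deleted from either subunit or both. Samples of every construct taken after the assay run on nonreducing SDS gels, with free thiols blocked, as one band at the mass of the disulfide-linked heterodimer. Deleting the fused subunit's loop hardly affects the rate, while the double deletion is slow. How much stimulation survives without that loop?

Begin by establishing which species produced the rate. At equal enzyme concentration, a preparation gives approximately

v(observed) = f × v(intact) + (1 − f) × v(rest),

where f is the fraction of enzyme in the designed complex and v(rest) describes the remainder.

In a noncovalent dimer, losing a partner contact can lower f after purification. Released subunits form wild-type dimers, which may push v(rest) toward normal and conceal a defect. Here the subunits are covalently joined, and every construct is still a single heterodimer band after the assay. Thus f is effectively 1, and the observed rate is the intact rate.

Now write each rate as a baseline plus a share R of the loop-dependent stimulation:

v(mutant) = v(double) + R × [v(wild type) − v(double)].

Rearranging gives

R = [v(mutant) − v(double)] / [v(wild type) − v(double)].

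Insert the measured rates as they stand. Because this mutant runs at nearly the wild-type rate, R is near 1. The fused subunit's loop is dispensable for stimulation under these conditions when the other loop is present.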